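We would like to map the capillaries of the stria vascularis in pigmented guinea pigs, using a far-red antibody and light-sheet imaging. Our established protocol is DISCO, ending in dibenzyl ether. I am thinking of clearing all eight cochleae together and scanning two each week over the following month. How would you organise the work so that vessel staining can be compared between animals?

Stagger the clearing so that each pair is scanned within a week. In pigmented mice, stained cochleae kept in dibenzyl ether beyond one to two weeks after DISCO almost always gain nonspecific far-red and near-infrared strial fluorescence, sometimes brighter than the label. Guinea pig cochleae may do likewise. Ethyl cinnamate clearing can keep mouse samples stable for several weeks. Before switching, run guinea pig cochleae without primary antibody, imaging them on day one and after a month at identical settings to look for rising strial signal. Meanwhile, keep DISCO and clear two at a time.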